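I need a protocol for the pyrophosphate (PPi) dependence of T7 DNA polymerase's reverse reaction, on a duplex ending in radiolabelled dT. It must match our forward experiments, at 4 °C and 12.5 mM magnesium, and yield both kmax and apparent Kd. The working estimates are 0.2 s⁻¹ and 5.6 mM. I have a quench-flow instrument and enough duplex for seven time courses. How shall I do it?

Defining a saturation curve means going to about twice the half-saturating concentration, and here that takes me beyond solubility. Still, exceeding solubility only guarantees a precipitate eventually. What matters is whether the measurement or the solid gets there first.

My competitor is Mg-PPi, which comes down above roughly 5 mM, about 30 seconds after mixing. If I stay below that concentration, I won't reach half of kmax, and the two constants will trade off in the fit. If I premix, the top concentrations will be fictitious. But at 8–12 mM, my half-lives should be five to six seconds, so 20 seconds covers about 90% of the reaction.

I'll run 1, 2, 4, 6, 8, 10 and 12 mM. PPi goes in with enzyme and DNA, once I've confirmed that it doesn't bind without metal. Magnesium and 20 µM unlabelled dTTP start each reaction. I'll time turbidity in our buffer, finish the high-PPi sampling before it appears, and check for single exponentials.

I won't adjust for calculated metal occupancy, which can underpredict the top rate threefold or more. Slow nucleotide release probably cushions any moderate loss of chemical speed. I'll fit one hyperbola to the rates as measured, and repeat with more magnesium only if the early rates sag at high PPi.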